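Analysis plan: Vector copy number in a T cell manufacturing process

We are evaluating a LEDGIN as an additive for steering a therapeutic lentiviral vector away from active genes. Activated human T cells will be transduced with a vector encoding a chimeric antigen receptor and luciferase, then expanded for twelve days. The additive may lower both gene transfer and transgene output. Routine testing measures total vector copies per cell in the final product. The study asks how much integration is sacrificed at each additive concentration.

The additive may change transgene expression in cells that will then divide for nearly two weeks. If expression affects growth, final copy number will combine integration with dose-dependent selection. With HIV reporters, expressing primary T cells appear to be outgrown while silent proviruses persist, which can hide or reverse a real reduction in integration. That inference rests on few donors, and a receptor transgene could affect growth differently, so this plan tests for it directly.

**Primary endpoint.** Integration will be measured on day 3 by nested Alu-LTR qPCR, validated for this vector's LTR and normalized to a single-copy gene. The routine assay is unsuitable this early because it also counts unintegrated DNA. With I(d,t) denoting integrated copies per cell at dose d on day t, we will fit I(d,3)/I(0,3) against dose within each donor.

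**Controls.** Each run will include vehicle, untransduced cells and raltegravir at matched multiples of each compound's IC50. Raltegravir represents reduced integration alone, with the caveat that high doses can leave poorly expressed, stable copies.

**Expression.** Day 3 luciferase will be normalized to protein and to vehicle, then divided by the primary ratio to estimate output per integrated copy.

**Selection.** The same cultures will be assayed by Alu-LTR qPCR on day 7, giving retention R(d) = I(d,7)/I(d,3). The quotient R(d)/R(0) is the factor by which late sampling distorts residual integration. We will repeat this calculation for day 12. Retargeting could change Alu-LTR detection efficiency, but this should largely cancel in retention ratios.

**Decision rule.** If retention is similar across doses, late samples may serve for future comparisons. If it varies with dose, final copy number and expression per copy will describe only the surviving product, and the integration cost will come from day 3. Normal expansion will not override this rule.

**Sensitivity analysis.** Samples from days 2 and 4 will test whether the early estimate is already drifting.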